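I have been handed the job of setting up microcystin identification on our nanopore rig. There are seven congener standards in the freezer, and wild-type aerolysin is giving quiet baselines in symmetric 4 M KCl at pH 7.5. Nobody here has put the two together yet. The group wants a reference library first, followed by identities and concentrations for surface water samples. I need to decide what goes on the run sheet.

First I must dilute the standards to tens of nanomolar. In cis, that means 50 nM for MC-LR, -RR, -YR, -LA and -LF, and a maximum of 25 nM for MC-LY and -LW. My instinct would be to load micromolar peptide for good statistics. However, aerolysin is very good at trapping these molecules and slow to let go. Too much gives me double-level events that often hang, and I lose the very depth I am trying to measure.

Next I need one voltage. I would pick 100 mV for just LR, RR and YR, but LF, LY and LW would linger, so the whole library gets 160 mV.

If counts disappoint me, I will read the trace before reaching for a pipette. Steps or failures to reopen mean I should dilute and recheck the voltage. Tidy events with open baseline between them mean I should wait. The loading limits are only loosely known, so this inspection is my real safeguard.

For each congener I want upwards of 500 events over at least three pores, keeping dwells out to 10 seconds. I will compute blockade as 100 × (open current − blocked current)/open current, expecting roughly 40–60%. Blockades get Gaussian fits and dwells get exponential fits. Since dwells overlap, depth will carry the identification. I must remember that RR gives two populations at this voltage.

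I will try the water samples without concentrating them, filtering at 0.2 µm and dissolving solid KCl to 4 M. Peaks may move slightly, so I will confirm them with successive spikes. For amounts, I will fit an exponential to the inter-event times and compare that frequency with blanks and a matching calibration for the congener. Anything above range gets diluted. Validation in natural water is thin, so I will send some split samples for LC–MS/MS.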